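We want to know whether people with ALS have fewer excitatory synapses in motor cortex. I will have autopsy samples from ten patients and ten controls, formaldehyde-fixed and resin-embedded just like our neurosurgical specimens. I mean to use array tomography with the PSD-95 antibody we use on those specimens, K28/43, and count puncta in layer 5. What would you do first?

Test the antibody on your autopsy blocks, and expect to switch clones. For reasons still unknown, K28/43 shows no specific labeling in autopsy cortex arrays, so patients and controls would both look almost devoid of excitatory synapses.

Stain them beside a good neurosurgical specimen, adding an independent PSD-95 antibody and anti-synapsin. Trust puncta that neighbor synapsin through successive sections. Should both PSD-95 antibodies fail, look into preservation and processing. Should yours alone fail, screen the siblings K28/37, K28/74 and K28/77, which label autopsy cortex, and count everyone with one that passes.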